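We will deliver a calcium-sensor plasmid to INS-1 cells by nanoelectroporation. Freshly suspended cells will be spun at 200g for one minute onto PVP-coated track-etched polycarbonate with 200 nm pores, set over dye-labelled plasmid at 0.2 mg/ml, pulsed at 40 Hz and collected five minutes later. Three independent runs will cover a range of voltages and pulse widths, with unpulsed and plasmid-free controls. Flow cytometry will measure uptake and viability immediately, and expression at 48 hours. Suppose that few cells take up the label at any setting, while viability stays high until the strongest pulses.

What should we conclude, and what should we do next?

I would be wary of concluding that INS-1 cells resist nanoelectroporation. Every setting shares the same loading step, so a fault there would reproduce across all three runs. Localised poration depends on the cell lying tightly over the pores, which concentrates the voltage drop across small patches of its membrane. PVP discourages adhesion, and freshly suspended INS-1 cells are round and prone to clumping. After a one-minute spin, many may be resting loosely on the filter or on each other, with current leaking around them. Moderate pulses would then do little, while the strongest could kill through heating, electrode products or uncontrolled poration. High viability may simply mean that most cells were never opened.

The main alternative is that cells open but the DNA does not arrive. A plasmid coil is comparable in size to a 200 nm pore and relies largely on electrophoresis, so the lower electrode must be negative. Still, DNA is flexible enough to thread such pores, and 0.2 mg/ml is a reasonable supply. Slow expression or a dim sensor cannot explain missing label immediately after pulsing. A weak label could, but substantial expression at 48 hours would expose that. Insufficient voltage also seems unlikely, since the range already reaches toxicity. I therefore favour poor contact, although these data cannot separate it from poor transport.

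For now, conclude only that delivery is inefficient with this loading method. Next, compare freshly spun cells with cells grown overnight on the same filters coated with fibronectin, using the strongest well-tolerated setting and confirming that they have spread. In parallel wells of both arms, replace the plasmid with propidium iodide, reversing the polarity for this cation and using calcein retention to exclude dead cells. If attachment restores uptake, adopt it. If the small dye enters but the plasmid does not, turn to DNA transport.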